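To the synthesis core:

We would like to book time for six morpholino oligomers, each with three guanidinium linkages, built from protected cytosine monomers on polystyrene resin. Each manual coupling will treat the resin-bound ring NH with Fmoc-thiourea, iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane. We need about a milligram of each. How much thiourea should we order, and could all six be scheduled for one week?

Reply:

Both estimates depend on coupling efficiency, and your mixture contains a bystander that could use up the activated monomer. A sluggish rival can take a sizeable share of a limited supply if there is plenty of it. That may be why, in binding assays, a flood of random DNA can wipe out a protein's signal with a sequence it strongly prefers.

Your limited supply is the carbodiimide, and your rival is TMP, a secondary amine like the one on your resin. Despite its hindrance, it forms the major side products in thymine morpholino coupling. We suspect it will with cytosine too. Its adducts would drain away in the washes, leaving unextended chains, and an order based on efficient coupling would fall short.

Please book a pilot first. Replace TMP with N-ethylmorpholine, a tertiary base that gives no stable adduct. A large excess raises yield and leaves Fmoc intact in the established chemistry. Try 5, 10 and 20 equivalents relative to thiourea, with one TMP reaction for comparison, and check its filtrate for thiourea plus 107.16 Da. Cleave a little resin from each, then base the order and timetable on the N-ethylmorpholine loading where coupling stops improving.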